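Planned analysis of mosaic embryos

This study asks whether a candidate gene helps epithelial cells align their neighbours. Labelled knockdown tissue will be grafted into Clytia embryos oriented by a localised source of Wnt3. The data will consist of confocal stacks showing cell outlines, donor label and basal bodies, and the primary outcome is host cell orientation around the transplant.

Survival alone will not qualify a transplant for analysis, because tissue that heals in incompletely can itself create an aboral pole with long-range effects.

**Eligibility.** With basal bodies hidden, a scorer will compare actin surface reconstructions of uncompressed embryos with ungrafted epithelium. Bulges, rosettes or smooth margins encircled by elongated cells will send a specimen to a separate analysis. We will report how often this happens in knockdowns and matched controls.

**Measurement.** For flush, eligible transplants, we will compute atan2(Δy, Δx) from apical centroid to basal body, tallying displacements under 1 µm as unpolarised. Each embryo will contribute circular means and spreads for donor tissue and for oral, lateral and aboral neighbours.

**Inference.** Cells pointing away on every side will raise suspicion of an artefact, although a pole unique to well-integrated knockdowns may be real. Core polarity defects should reverse aboral neighbours while sparing the others. Negatives close to Wnt3 will be inconclusive, since the source can mask reversal. These expectations have limited support, so we will verify findings in flat mosaics made by blastomere injection.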